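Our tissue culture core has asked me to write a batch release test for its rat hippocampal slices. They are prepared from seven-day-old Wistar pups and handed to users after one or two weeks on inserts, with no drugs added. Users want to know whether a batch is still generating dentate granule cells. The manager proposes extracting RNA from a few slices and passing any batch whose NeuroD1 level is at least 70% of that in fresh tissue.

A bulk mRNA value sums every cell expressing the gene, so it only tracks a developmental stage while expression stays tied to that stage. I can't assume that link survives culture. In mouse slices, NeuroD1 message can linger near its starting value for two weeks while granule cell output falls roughly 90%. If rat tissue behaves similarly, our test would pass batches that had almost stopped making neurons.

DCX and Hes5 are better candidates. In untreated mouse cultures they are down by about half on day 3 and settle at 20–30%. Even for mice the evidence is modest, so I have to establish their behavior in rats.

First, I'll bank tissue at the moment of slicing and around days 1, 3, 7 and 15, combining four to six slices per sample across several preparations. Using the handover day as baseline would conceal the early drop.

Second, I'll assay DCX, Hes5 and the proposed NeuroD1 alongside a reference gene whose stability I have checked. Each target's Ct minus the reference Ct gives ΔCt, which I'll convert to percent of fresh tissue with 100 × 2^−(ΔCt − mean day 0 ΔCt).

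Third comes the deciding step. Matched slices get 48 hours of BrdU beginning on day 0 or day 7, followed by 14 further days of culture. I'll count nuclei carrying both BrdU and Prox1 per dentate area. A gene that remains flat as those counts decline is disqualified.

Fourth, I'll look at fresh hippocampi from age-matched rats to see how much change is ordinary development, and at activated caspase-3 staining for dying progenitors.

Only then will I set a pass mark, anchored to the cell counts. A batch retaining a quarter of its DCX may retain far less of its neuron production, so the certificate will report expression only. It will also tell users that any treatment requires fresh validation.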